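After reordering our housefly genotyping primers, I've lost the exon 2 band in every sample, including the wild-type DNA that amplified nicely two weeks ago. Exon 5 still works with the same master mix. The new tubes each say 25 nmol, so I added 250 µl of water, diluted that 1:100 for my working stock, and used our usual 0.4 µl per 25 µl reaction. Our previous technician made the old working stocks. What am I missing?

Your working stock is probably ten times too dilute. Dissolving 25 nmol in 250 µl gives 100 µM, so a 1:100 dilution is 1 µM, and 0.4 µl in 25 µl gives only 16 nM of each primer. Your technician most likely diluted 1:10, giving the usual 10 µM stock and 160 nM in the reaction.

Mix 10 µl of each concentrated stock with 90 µl of water and repeat the PCR on your good wild-type DNA, alongside exon 5 and a no-template control. You can also test this straight away with 4 µl of each current working stock, reducing the water to match.

Before diluting, check the yield on the specification sheet, because 25 nmol is also a common synthesis scale and the delivered amount can differ. With 250 µl added, your stock concentration in µM is four times the actual nmol.

If the band is still missing, compare the new sequences with the old order, especially the reverse primer's orientation. Then vortex and spin the stocks and check their A260, in case a pellet was lost or did not dissolve. If any old primer remains, pairing each new one with its old partner will show which to reorder.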